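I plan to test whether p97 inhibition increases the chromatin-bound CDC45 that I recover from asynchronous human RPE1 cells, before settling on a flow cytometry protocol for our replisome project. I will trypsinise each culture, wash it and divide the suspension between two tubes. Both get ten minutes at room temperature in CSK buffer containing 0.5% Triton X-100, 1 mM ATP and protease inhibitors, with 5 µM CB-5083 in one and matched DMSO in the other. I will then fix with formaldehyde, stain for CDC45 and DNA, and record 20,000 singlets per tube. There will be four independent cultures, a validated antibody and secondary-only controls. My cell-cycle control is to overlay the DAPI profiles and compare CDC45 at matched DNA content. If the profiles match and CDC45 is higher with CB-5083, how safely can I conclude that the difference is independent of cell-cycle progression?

The cells first meet CB-5083 after I have split the suspension, and they meet it in 0.5% Triton. Both tubes therefore hold samples of one population, with the same cell-cycle distribution and the same history of trypsinisation and washing. For progression to explain a difference, it would have to happen during ten minutes of detergent extraction at room temperature.

I can't see a credible way for that to occur. Permeabilisation rapidly dilutes nucleotides and soluble replication factors into the buffer. The added ATP may support enzymes that remain with the nuclei, including p97, but it cannot sustain DNA synthesis or carry cells into another phase. Had I treated growing cultures, I would worry about altered S-phase entry or origin firing hiding beneath similar DAPI profiles. Here there is no period of treated growth in which those changes could develop.

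Selective recovery could still change the mixture I measure, if the drug made some nuclei less fragile or less sticky. But a substantial loss from one phase should disturb the DAPI overlay, and comparing at matched DNA content largely removes its effect. DAPI cannot separate G2 from mitosis, yet both tubes begin with the same proportions of each, so even a hidden difference there would come from recovery rather than progression. The solvent is matched, the secondary-only controls cover fluorescence from the compound or nonspecific secondary binding, and four paired cultures should show whether the effect exceeds ordinary variation between tubes.

What a higher signal would mean is that more detectable CDC45 survives extraction when the inhibitor is present. My expected explanation would be that residual p97 uses the ATP to unload CDC45 in the DMSO tube, although I am less sure of that mechanism, and there may be too little activity left to give any difference. The result would concern recovery during sample preparation, which is exactly what I need to know to choose a buffer.

I can be very confident that a reproducible increase is independent of cell-cycle progression. That confidence comes mainly from splitting the cells before exposure and treating them only as they are lysed, with the DAPI profiles as supporting evidence. I will run the experiment as planned.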